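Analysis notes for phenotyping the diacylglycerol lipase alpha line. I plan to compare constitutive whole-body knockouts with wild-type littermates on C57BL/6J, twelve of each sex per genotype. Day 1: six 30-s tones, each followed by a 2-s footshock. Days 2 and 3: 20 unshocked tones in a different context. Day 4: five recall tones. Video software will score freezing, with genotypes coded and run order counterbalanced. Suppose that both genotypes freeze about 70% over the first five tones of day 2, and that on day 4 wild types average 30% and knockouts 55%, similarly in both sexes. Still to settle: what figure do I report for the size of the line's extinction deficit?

What my software actually detects is a lack of movement, so I should ask whether knockouts could score higher while extinguishing normally. Lower activity, greater anxiety or a stronger initial fear memory could each contribute. To explain the result, though, they would have to add 25 points on day 4 while adding nothing early on day 2, when both genotypes sit at 70% and have room to go higher. If there were no extinction deficit, I would expect the groups to fall together from that shared start, or to show an offset throughout. Neither fits these numbers. Pre-tone freezing in the same videos will let me check for general immobility, but I think it is an unlikely explanation.

The gene is also absent throughout development, so altered wiring could contribute alongside the lack of 2-AG synthesis in the adult. That contribution could be substantial, but it would not change this figure. I am measuring the phenotype of the line, and developmental consequences of the deletion are part of that phenotype. They would matter only if I claimed to have measured the enzyme's acute role in adults, which would need an inhibitor or an inducible deletion.

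I'll report a deficit of 25 percentage points in freezing at extinction recall, with knockouts at 55% and wild types at 30%. Because the starting levels match, the change scores agree: wild types fall 40 points and knockouts 15. I can add that knockouts show about 38% of the wild-type reduction, but the point difference should be the main figure. I'll estimate it across both sexes, with 24 mice per genotype and sex in the model, calculate its 95% confidence interval from the individual scores, and describe it as the effect of constitutive whole-body deletion.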